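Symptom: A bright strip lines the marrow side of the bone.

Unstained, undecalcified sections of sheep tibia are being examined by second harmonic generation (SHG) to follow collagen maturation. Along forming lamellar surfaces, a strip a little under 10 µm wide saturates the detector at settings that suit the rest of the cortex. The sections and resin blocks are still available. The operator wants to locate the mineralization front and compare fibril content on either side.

Explanation: In thin undecalcified sections, deep unmineralized osteoid tends to give stronger SHG than mature bone while containing far fewer fibrils. Its molecules appear sufficiently ordered to generate signal, and mineral may attenuate the signal from bone. Intensity therefore ranks fibril content backwards, and the SHG edge lies outside the mineralization front by the strip's width, roughly 8 µm but variable.

Remedy: Follow these steps, taking most care over the second and third.

1. Reimage a 4 µm section with both regions in one frame, exciting at 910 nm and detecting at 450–460 nm. Set the gain on the strip.

2. Map mineral on that exact section with backscattered electrons or calcium and phosphorus mapping. A consecutive section differs too much for so narrow a feature.

3. Register on osteocyte lacunae. Outer edges are unreliable because high-energy backscatter can miss osteoid. In X-ray fluorescence maps, iron indicates marrow and zinc tracks mineral. Provisionally call the SHG-positive, mineral-poor border deep osteoid.

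4. Rotate crossed polarizers. Deep osteoid has birefringent bands continuous with the lamellae, whereas disordered superficial osteoid has none. Goldner trichrome on neighboring sections can show the deep layer red and fibrillar regions blue-green.

5. Calculate (osteoid intensity − background)/(bone intensity − background) for adjacent regions of similar lamellar orientation. Expect more than one, and estimate the value across your animals. Use the calcium profile to handle the mineralization gradient, about 10 µm wide, separately.

6. Assess fibrils by transmission electron microscopy or small-angle X-ray scattering. Expect sparse fibrils and oriented scattering lacking the 67 nm reflection. That absence alone is inconclusive, because mineral strengthens the reflection.

Limits: The evidence is thin, and attenuation is a hypothesis you can probe by decalcifying and reimaging. Some forming surfaces lack the deep layer. Do not assume this ordering for woven bone, superficial osteoid, thick specimens or decalcified tissue.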